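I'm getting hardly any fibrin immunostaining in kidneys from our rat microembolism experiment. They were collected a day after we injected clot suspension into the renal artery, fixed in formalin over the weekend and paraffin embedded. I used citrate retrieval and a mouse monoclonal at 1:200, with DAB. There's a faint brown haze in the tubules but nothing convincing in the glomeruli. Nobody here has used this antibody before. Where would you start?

I'd start by finding out whether there's any fibrin left to stain, because rats can clear small clots well within 24 hours. Run H&E and Martius scarlet blue or PTAH on adjacent sections, checking arterioles and small arteries too, since larger fragments lodge before the glomeruli. Alongside, immunostain a clot made like your injectate and processed like the kidneys.

If the control clot stains and the kidneys show no thrombi, suspect clearance or failed delivery. Wedge-shaped infarcts would show that clots did arrive. Sample several levels, and next time collect a kidney 10 to 15 minutes after injection.

If the control fails or visible thrombi stay unstained, check that the antibody works in paraffin and recognizes the species your clots came from, as many fibrin monoclonals are human-specific. Then compare Tris-EDTA at pH 9 for 20 minutes with proteinase K at 20 µg/mL for 10 minutes, trying 1:50 and 1:200 overnight at 4°C. A weekend in formalin is usually recoverable. The fallback is a rabbit polyclonal against fibrinogen, though it also stains trapped plasma.

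The tubular haze is probably endogenous biotin or your anti-mouse secondary binding rat IgG, and a slide without primary will reveal either. Use a rat-adsorbed, biotin-free polymer system after 10 minutes in 3% hydrogen peroxide.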